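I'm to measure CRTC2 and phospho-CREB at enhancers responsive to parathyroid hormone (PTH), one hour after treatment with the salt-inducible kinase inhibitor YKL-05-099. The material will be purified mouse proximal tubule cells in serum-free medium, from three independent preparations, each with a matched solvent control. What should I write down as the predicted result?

I'd be predicting from a drug's nominal target, which fails when the drug also moves another input to the same measurement. In mice, this compound can raise PTH, and that is probably why phospho-CREB can jump as though hormone had been injected. Accounts of that rise conflict, so for animal work I'd check serum over time and try an unrelated inhibitor.

For that detour to operate, though, something has to secrete PTH. My dishes contain tubule cells and no parathyroid tissue, so I can reason from the intracellular pathway. Inhibiting the kinases frees CRTC2, while CREB phosphorylation lies on a separate branch. I'll predict more CRTC2 with little change in phospho-CREB, and run the solvent comparison as it stands.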